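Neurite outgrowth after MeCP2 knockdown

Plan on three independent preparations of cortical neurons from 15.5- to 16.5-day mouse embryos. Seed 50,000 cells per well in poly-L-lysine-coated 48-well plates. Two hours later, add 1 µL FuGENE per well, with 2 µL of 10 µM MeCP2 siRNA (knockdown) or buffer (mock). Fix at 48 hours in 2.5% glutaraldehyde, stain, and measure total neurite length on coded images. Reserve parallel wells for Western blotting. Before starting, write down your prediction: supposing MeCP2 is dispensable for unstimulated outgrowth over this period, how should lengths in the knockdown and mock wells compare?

Both sets of wells come from the same preparations, are seeded at the same density on the same coating, and receive the same amount of FuGENE. Stress from dissociation or the reagent should therefore affect them similarly, and coding the images keeps expectations out of the tracing.

The remaining difference is that mock wells receive no RNA. Could the duplex itself shorten neurites? Each knockdown well gets 20 pmol, or roughly 40–100 nM in a typical 200–500 µL of medium. That is an ordinary working range, although off-target silencing is possible within it. To shift the average length, the sequence would have to suppress something needed for outgrowth in a substantial share of neurons within two days. Lipid-type delivery to primary neurons is usually modest, and nothing here points to such an effect, so there is no reason to predict one. If a difference did appear, non-targeting and independent MeCP2 siRNAs would be needed to assign it to MeCP2.

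The Western blots will show whether MeCP2 actually fell, which determines how informative equal lengths would be. Compare the means within each preparation, treating the three preparations as the replicates.

If MeCP2 is dispensable, total neurite length should be about the same in knockdown and mock wells, with a ratio near 1, even where the blot shows clear depletion.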